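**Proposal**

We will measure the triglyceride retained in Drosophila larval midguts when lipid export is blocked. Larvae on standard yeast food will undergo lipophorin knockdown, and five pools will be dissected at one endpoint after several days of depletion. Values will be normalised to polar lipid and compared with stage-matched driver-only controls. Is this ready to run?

**Review**

One reading after a long interval made me pause, because short-lived events escape sparse sampling. Slow imaging, for instance, misses the seconds-long visits of PP7 coat protein to its RNA hairpin. For that to matter here, retention would have to subside before dissection. It does when export is blocked with dominant-negative dynamin: droplets build up within three to six hours and are strongly reduced by 24, possibly because uptake fails too.

The six-hour harvest needed for dynamin does not apply to your block, however. Lipophorin depletion causes sustained retention, so the lipid will still be there. Go ahead with the single endpoint, five pools and normalisation as written.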